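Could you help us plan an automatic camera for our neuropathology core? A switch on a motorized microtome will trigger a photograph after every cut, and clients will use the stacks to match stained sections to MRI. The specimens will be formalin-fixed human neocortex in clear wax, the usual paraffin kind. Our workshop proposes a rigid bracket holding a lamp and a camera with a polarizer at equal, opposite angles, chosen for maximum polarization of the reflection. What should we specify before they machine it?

Give the lamp its own lockable adjustment, so you can raise it a few degrees above the matched position. The proposed bracket would hold it exactly at Brewster's angle, where paraffin-embedded neocortex shows weak contrast and prominent vertical stripes. A small lift gives visibly better contrast.

Commission the rig in this order.

1. Set the camera and lamp on opposite sides, 57° from the normal to the block face, with the lens polarizer passing the s-polarized reflection.
2. Lock the camera and polarizer. Lift the lamp gradually, aiming it down at the block.
3. Watch tissue that slopes under the wax, and use the lowest lift that separates gray from white matter without revealing it. Further lifting can remove stripes at the cost of showing buried tissue.
4. Label gray and white matter anatomically, since the offset reverses their brightness order. Recheck thresholds after any lamp adjustment.
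5. Keep the lighting unchanged throughout each series, and tell clients to expect some stripes.

Ask the workshop for the adjustable lamp mount before approving the bracket.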